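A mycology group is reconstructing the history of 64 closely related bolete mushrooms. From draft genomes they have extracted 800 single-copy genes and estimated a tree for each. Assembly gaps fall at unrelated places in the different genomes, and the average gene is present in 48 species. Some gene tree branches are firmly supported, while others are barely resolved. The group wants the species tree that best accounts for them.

Under incomplete lineage sorting, the most probable unrooted gene tree for any four species matches their species tree. It follows that we should seek the tree agreeing with the most gene quartets. Estimated quartets also contain errors, so discounting unreliable ones by support and branch length usually helps. This gives hybrid weighted ASTRAL.

Now let each species be absent independently with probability m. A given quartet survives in a fraction (1 − m)⁴ of genes. At m = 0.8, that is one gene in 625. Around this sparsity, unweighted ASTRAL-III can do better, although the evidence is slim and the arithmetic does not establish why. One would then compare Asteroid, unweighted ASTER and ASTRAL-III, distrusting the last above m = 0.9. If genes are confined to clades, independence fails, and support-weighted ASTRID is preferred.

For the boletes, gaps are independent and m = 1 − 48/64 = 0.25. Each quartet appears in roughly 250 genes, and neither exception applies. The group should compute aBayes supports, convert each by (3s − 1)/2, leave weak branches intact, and run hybrid weighted ASTRAL.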